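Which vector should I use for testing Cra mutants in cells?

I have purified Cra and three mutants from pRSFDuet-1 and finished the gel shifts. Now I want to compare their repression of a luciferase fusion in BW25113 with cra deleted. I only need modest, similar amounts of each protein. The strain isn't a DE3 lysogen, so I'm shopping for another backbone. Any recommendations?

Try pRSFDuet-1 itself. You might expect nothing but a fixed leak without DE3, yet a high-copy T7lac construct can respond to IPTG in such a host and make more of a transcription factor than the chromosome normally does. Around 10 µM may be enough. This hasn't been established broadly, but checking is quicker than remaking four constructs.

Put each plasmid into your reporter and grow it at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Take every sample at the same density, say OD600 0.6, and run a western normalized to total protein. From that blot, assign each mutant the concentration that brings it level with wild type. Don't skip any, because successful purification from a DE3 strain doesn't guarantee expression here.

Then read luciferase, with empty vector at every concentration you use. Leaving out IPTG won't give you a Cra-free control.

Go shopping if the bands are absent or unresponsive. You would also want a tight low-copy system if you later need native levels or less.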